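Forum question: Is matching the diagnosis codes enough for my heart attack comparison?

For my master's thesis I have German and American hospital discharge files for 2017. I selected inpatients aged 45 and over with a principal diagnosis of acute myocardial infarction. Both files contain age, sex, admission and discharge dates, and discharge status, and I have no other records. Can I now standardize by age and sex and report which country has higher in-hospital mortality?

Best answer: Matching codes does not match populations. Someone dying soon after arrival is normally billed as an inpatient in Germany but may remain an emergency outpatient in America, so Germany is penalized for recording more completely.

In both files, remove everyone admitted and discharged on the same date, whether dead or alive. Calculate (deaths − same-day deaths)/(cases − same-day stays), standardize, and report that ratio beside the conventional one. These rates understate absolute mortality. If you obtain American emergency records, you can instead add unadmitted infarction deaths to both numerator and denominator.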